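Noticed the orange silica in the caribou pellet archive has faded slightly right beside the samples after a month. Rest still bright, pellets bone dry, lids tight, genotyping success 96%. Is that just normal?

Yes, that's normal. The beads nearest the pellets take up the last of their moisture, so they fade first. With the rest still bright, the pellets dry and 96% genotyping success, your storage is working well.

Leave the lids shut and glance at the colour during routine archive checks. Replace the silica only if the fading spreads through about half of a container.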